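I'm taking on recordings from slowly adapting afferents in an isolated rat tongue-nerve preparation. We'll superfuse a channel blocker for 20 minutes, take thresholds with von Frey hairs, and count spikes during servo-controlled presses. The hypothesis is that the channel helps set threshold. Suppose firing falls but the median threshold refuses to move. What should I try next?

Before changing the biology, I should ask how large a change my negative readout could overlook. Testing at a few widely separated levels tells me only which two levels a value lies between. It can travel most of that distance unnoticed, even while a more finely graded response reveals that something has happened.

The hairs give me just such brackets, and the spike count is the graded response. A stationary median therefore wouldn't mean that the blocker acts only above threshold, and I could abandon a correct hypothesis. In skin, filaments probably do miss real shifts, although the evidence is indirect. For tongue I can only suspect it.

As a rough check, I'd see whether fewer afferents answer the weakest presses. Then I'd repeat the same dose with a continuous ramp under force feedback, reading the force at the first evoked spike. I'd borrow 0 to 100 mN over 10 seconds from skin, scale it in pilots, and then fix rate and tip. Using hairs on those same units, analyzed separately, should show whether the method explains the disappointment. I'd accept that threshold is spared only if the ramp's confidence interval excluded a worthwhile shift.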